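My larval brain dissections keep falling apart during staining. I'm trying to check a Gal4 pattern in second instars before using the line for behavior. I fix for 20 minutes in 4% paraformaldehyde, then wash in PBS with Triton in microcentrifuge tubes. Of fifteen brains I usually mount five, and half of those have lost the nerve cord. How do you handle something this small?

Leave the brains attached to the carcass until mounting. Tear off the back half of the larva, turn the front inside out over your forceps, and clear away the gut and fat. The cuticle protects the nerve cord and gives you a handle.

- Keep your fix, but use fresh paraformaldehyde, especially if the tissue feels mushy.
- Wash in a glass well under the microscope, removing liquid with a fine tip and leaving the tissue submerged.
- Free the brain in mountant on the slide, cutting the nerves rather than pulling.
- Support the coverslip on tape spacers to avoid crushing it.

If you still lose them, stick isolated brains to a polylysine coverslip in detergent-free PBS and stain them there. With a bright UAS-GFP, you can often skip antibodies and just fix, rinse and mount.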